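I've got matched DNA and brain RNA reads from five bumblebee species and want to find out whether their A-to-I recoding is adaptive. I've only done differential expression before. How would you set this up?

I'd test whether nonsynonymous editing is more frequent, higher in level and better conserved than synonymous editing, your roughly neutral baseline. The new skill is essentially variant calling.

- Align RNA with two-pass STAR and DNA with BWA-MEM to each species' own genome. Mark duplicates and ignore the outer six bases of each read. If a species lacks a genome, map both to its assembled transcripts.
- Call sites with JACUSA2 or REDItools. Start with base quality 30, unique alignments, 20 RNA reads, three edited reads, 2% editing and at least 15 DNA reads with no variant. Drop sites near splice junctions or with excess DNA depth, which suggests collapsed paralogs.
- Plot all twelve mismatch types by transcript strand. Aim for over 90% A-to-G within coding sequence, and tighten filters if you fall short.
- Classify every adequately covered coding adenosine by whether editing would change the amino acid. Compare the edited fractions using logistic regression, controlling for coverage and neighboring bases, since ADAR has sequence preferences. Bootstrap by gene and repeat for sites edited above 10%.
- Find single-copy orthologs with OrthoFinder, build codon alignments and repeat the test on shared sites, treating low coverage as missing data.
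- Reconstruct ancestral sequences in IQ-TREE, with honeybee and a stingless bee as outgroups. Keep edits that restore an ancestral amino acid, since ancestry shows only that G was once tolerated. If editing merely stands in for a fitter G, ancestral recoding sites should become genomic G at least at the synonymous rate. Test each species, inferring ancestral editing from the others, because substitution erases the evidence.

The strongest evidence would be an excess of conserved, highly edited recoding sites that also resist replacement by G. That resistance is disputed in cephalopods and may not hold in bees, so vary the species included and your rule for calling ancestral editing. Close relatives may also offer too few substitutions to test. Having no overall excess still leaves room for a few useful sites, so if counts are small, rank candidates by conservation and editing level. With population resequencing, you could also look for selection on SNPs at edited positions.

Run one species all the way through first, ideally Bombus terrestris, whose published editing sites give you a positive control. Check library strandedness early, because getting it backward turns A-to-G into T-to-C.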